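What does a strong band on a blot guarantee? Macrophages can contain abundant CALHM6, a channel, without detectably releasing ATP through it when calcium is removed. It is probably held inside until immune activation brings it to the surface. Abundance does not establish that a protein is positioned to act.

**Worked case**

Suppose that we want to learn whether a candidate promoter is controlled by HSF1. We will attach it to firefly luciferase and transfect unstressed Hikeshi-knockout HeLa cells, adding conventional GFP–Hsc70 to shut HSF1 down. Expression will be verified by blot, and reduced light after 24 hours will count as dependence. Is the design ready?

Again, a band is standing in for access. CALHM6 needs the surface, whereas Hsc70 needs the nucleus, and its carrier Hikeshi is absent. HSF1 would remain active, and a real target promoter could be rejected. Unlike the macrophages, these cells need an alternative transport route.

Making more Hsc70 does not provide one. Without nuclear targeting, it even elevates a known HSF1 reporter, perhaps by extending the life of luciferase in the cytoplasm. Attach a classical nuclear localisation signal and confirm entry by imaging. Include a heat-shock-element reporter as a positive control, and normalise each dose to the same luciferase driven constitutively. Confirm any decrease by measuring the candidate's endogenous transcript, with and without HSF1 knockdown.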